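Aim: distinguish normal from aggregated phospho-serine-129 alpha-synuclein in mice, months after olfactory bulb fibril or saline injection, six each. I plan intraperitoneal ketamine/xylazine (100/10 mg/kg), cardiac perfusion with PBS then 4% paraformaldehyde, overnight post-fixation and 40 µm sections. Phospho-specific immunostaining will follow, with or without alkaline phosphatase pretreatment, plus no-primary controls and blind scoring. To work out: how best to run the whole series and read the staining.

From the neuron's side, the first event is several minutes of ketamine/xylazine. Normal serine-129 phosphorylation responds to activity, and anaesthesia changes firing and begins to cool the animal. To defeat your comparison, though, it would have to remove most of the normal pool or make it resistant to phosphatase. A brief exposure with intact circulation is unlikely to do either, and both groups receive it. I would keep your anaesthetic.

The sharper change comes when circulation stops. ATP falls within minutes, so kinases stall while phosphatases keep working until fixative arrives. Soluble synuclein can then lose its phosphate while aggregates retain theirs. A delay of tens of minutes could erase much of the normal signal, but prompt perfusion should preserve it. Anaesthetise each mouse only when the rig is ready, keep it warm, and begin as soon as it is unresponsive. Limit PBS to roughly one or two minutes, switch straight to paraformaldehyde, alternate the groups and record the times.

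After fixation, the question is whether your added enzyme can reach the phosphate and work. Permeabilise the sections and wash out PBS, because phosphate inhibits alkaline phosphatase. Digest overnight at 37 °C in the recommended alkaline Tris buffer with magnesium, alongside adjacent sections in buffer alone. Loss of staining in saline mice will show that digestion worked.

Your plan should work when run this way, with both groups stained and developed together. Untreated saline sections should show normal staining, especially in olfactory bulb mitral cells, which largely disappears after phosphatase. Fibril-injected mice should lose that same signal but retain dense neurites and cell-body inclusions in the bulb and connected regions such as the anterior olfactory nucleus and piriform cortex. Read the sensitive signal as normal and the resistant, inclusion-shaped signal as aggregated. If untreated saline sections are blank, check fixation timing and antibody sensitivity, and if treated ones stay diffusely stained, check the digestion.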